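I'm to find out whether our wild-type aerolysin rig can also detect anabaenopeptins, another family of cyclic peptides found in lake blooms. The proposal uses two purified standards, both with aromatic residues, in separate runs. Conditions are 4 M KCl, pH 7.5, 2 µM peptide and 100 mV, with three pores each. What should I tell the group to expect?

Most people would worry about interference from lake organic matter, but these are purified standards. I'm more concerned that potentially sticky molecules will be judged at one substantial concentration. Materials that associate or dissolve poorly can produce less effect as the dose goes up, so a disappointing top dose says little about lower ones. I remember that a plant extract can make gut cells leak when dilute yet appear harmless when concentrated, possibly because its harmful components drop out of solution.

Here the top dose is 2 µM, and the effect that might disappear is a stream of distinct blockades. We could get a handful of messy events and abandon a sensor that would have worked with far less peptide. That's only a suspicion, as I don't know how this pore handles anabaenopeptins.

I do know how it handles microcystins in this salt. Capture is efficient and residence is long, so the working levels are about 50 nM for MC-LR and no more than 25 nM for MC-LY or MC-LW, which also need about 160 mV. Overloading alters the events themselves, giving two-level blockades that often fail to clear. The reason may be aromatic sticking, or one molecule following another in.

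I'll tell the group that 2 µM may be unreadable, and propose 2, 10, 25 and 50 nM first, each at 100 and 160 mV. We'll go higher only while blockades have one level and return to baseline. If they step or stick, we'll dilute and use the higher voltage.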